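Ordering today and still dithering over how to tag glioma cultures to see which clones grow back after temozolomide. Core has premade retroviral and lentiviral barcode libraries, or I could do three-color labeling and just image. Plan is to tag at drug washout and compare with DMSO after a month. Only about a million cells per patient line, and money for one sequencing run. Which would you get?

Get the lentiviral library, but tag before temozolomide. Tagging at washout gives each arm unrelated barcodes, so you couldn't tell resistant clones from naturally fast growers. Retrovirus would also miss arrested or slowly cycling cells, and three colors can't resolve enough clones.

1. Titer on a small aliquot of each line, and freeze some untagged cells.
2. Infect about 50,000 cells to 10% positive, giving roughly 5,000 mostly single-barcode clones. Ask the core for a library with at least 100 times that diversity.
3. Select and expand for about ten doublings, so every clone has sisters in each flask.
4. Freeze a baseline pellet, then split into three DMSO and three temozolomide cultures of 500,000 cells each. Never passage below that number.
5. Harvest after your month of regrowth, and index all samples for one run at one to two million reads each. Ask about PhiX, since barcode amplicons have low base diversity.

The same clones winning across drug replicates, but not in DMSO, suggests pre-existing resistance, while different winners suggest chance or acquired resistance. Pilot the dose during expansion so you know something grows back.

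If a line won't expand that far, start with 1,000 clones and scale down. I'd only choose colors if you mainly want to watch regrowth and pick live colonies.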